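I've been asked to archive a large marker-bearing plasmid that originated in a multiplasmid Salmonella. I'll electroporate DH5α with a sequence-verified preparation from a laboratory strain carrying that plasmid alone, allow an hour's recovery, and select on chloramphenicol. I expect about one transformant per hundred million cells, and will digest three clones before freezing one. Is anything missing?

A tiny yield in a single host reminds me of rare matings. There, a gene may have to transpose or join another plasmid to get across, and the recipient can determine which product is seen. The reason is unknown and labs report mixed results. In such a job I'd check by dividing colonies among recipients and re-mating products from one host, lest I mistake one route for all of them.

But that problem needs alternative transfer products to choose among. My cuvette will contain one known plasmid, with no partner to fuse with, and the pulse lets it in without any conjugation. The low yield is ordinary for large DNA, and doesn't imply selection for a rearrangement.

The plan can run. I'll use DH5α alone, do the three routine digests, and freeze a matching clone.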